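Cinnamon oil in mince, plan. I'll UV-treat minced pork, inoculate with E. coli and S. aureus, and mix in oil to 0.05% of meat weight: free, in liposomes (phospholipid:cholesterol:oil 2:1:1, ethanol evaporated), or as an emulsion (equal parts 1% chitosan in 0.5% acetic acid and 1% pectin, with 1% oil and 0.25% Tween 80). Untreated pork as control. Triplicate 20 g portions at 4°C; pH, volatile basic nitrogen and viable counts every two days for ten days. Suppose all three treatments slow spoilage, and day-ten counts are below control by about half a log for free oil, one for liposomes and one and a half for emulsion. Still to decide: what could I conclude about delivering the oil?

Let's work out what actually goes into each portion. We need 10 mg of oil for 20 g of pork, which means about 1 g of emulsion, bringing roughly 5 mg of chitosan and 2.5 mg of acetic acid. The liposomes bring 20 mg of phospholipid and 10 mg of cholesterol.

Could the carriers be doing the preserving? They would need to supply about one log to explain the emulsion's advantage over free oil. The acid comes to roughly 2 mmol per kilogram, against meat buffering of roughly 50 mmol per kilogram per pH unit, so we expect a shift of only about 0.05, with little acetic acid left undissociated. Chitosan is about 0.025% of the meat, whereas substantial preservation in mince generally takes several tenths of a percent or more. It will also be partly tied up by pectin and meat protein. A small contribution is possible, but a full log is unlikely. The liposome lipids have little antibacterial activity, and the ethanol has been evaporated.

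We should also ask what we are counting. E. coli and S. aureus barely grow at 4°C, and UV leaves shielded bacteria in mince alive. If total counts rise, they will mostly reflect cold-tolerant spoilage organisms. That leaves the preservation comparison intact, but claims about either inoculated species need selective counts.

We can therefore conclude that, at the same nominal oil dose, both formulations preserve pork better than free oil, with the emulsion best, about one log ahead of free oil against half a log for liposomes. Better delivery is the likeliest explanation, through more even dispersion or less loss to fat and evaporation, although these data cannot distinguish those mechanisms or demonstrate sustained release. Oil-free carriers would quantify any small chitosan contribution, and measuring cinnamaldehyde over storage would test retention.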